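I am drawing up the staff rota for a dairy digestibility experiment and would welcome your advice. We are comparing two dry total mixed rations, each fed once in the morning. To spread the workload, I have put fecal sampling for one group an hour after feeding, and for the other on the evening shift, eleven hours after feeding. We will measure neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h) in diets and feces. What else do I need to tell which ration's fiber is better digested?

Put both groups on the same schedule, because your rota could create a difference between identical diets. Feces are typically poorest in uNDF240h for the four hours following feeding and richest around twelve hours. Richer samples yield higher calculated digestibility, so the evening group could gain a few points from the clock alone.

Book one round for all cows about eight hours after their feed arrives, and keep it for three days. If that shift is unstaffed, take samples at twelve hours and again at the next delivery, then average them. Moving everyone to the early slot would probably leave both means too low.

For every cow, work out 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)], using her own ration's values and a dry matter basis throughout.

The pattern has had little testing across diets. Before committing, sample several cows per ration every three hours around the clock and pool equal dry weights for each animal. Choose another time if your shortcut lands consistently above or below those pools.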